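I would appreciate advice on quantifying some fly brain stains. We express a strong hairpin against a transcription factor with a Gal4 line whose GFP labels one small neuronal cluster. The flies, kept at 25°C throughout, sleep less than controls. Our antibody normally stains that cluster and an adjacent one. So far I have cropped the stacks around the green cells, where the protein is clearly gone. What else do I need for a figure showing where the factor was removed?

Go back to the uncropped stacks and measure the adjacent cluster, along with other cells that normally express the factor. RNAi can remove protein where Gal4 is too weak to produce visible GFP, and developmental expression may leave lasting depletion. The ovarian driver c587, for example, can deplete GFP-negative cap cells even when flies are warmed only as adults. Evidence there is limited and qualitative, and your line needs its own map.

Locate both clusters using anatomy and a marker independent of Gal4. Stain driver-only controls alongside knockdown brains, keeping the conditions used for the sleep assay. For each cluster, subtract background from both genotypes and divide the knockdown value by the control value. Avoid normalizing one cluster to the other, since both may have lost protein.

Confirm the pattern with an independent hairpin, and examine newly emerged flies for earlier loss. Show reporter expression and depletion separately in the figure. If both clusters are depleted, either could explain the sleep change until another driver or cell-specific rescue, checked by staining, separates them.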